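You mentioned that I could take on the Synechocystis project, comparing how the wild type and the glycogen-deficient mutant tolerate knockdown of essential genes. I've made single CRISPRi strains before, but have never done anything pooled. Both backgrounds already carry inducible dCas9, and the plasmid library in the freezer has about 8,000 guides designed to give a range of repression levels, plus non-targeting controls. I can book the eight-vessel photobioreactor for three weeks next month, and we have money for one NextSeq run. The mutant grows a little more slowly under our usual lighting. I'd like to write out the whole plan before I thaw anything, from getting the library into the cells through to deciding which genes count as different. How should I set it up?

I'd run four induced replicates per strain and compare them after equal numbers of doublings, so the mutant's slower growth doesn't masquerade as tolerance.

Start now, because getting the library in can take three weeks or more. Sequence the plasmid pool, then introduce it by natural transformation if it integrates, or conjugation if it replicates. Pilot the efficiency and scale to at least 400,000 colonies per strain. Select without inducer in modest continuous light, then pool and freeze aliquots. Meanwhile, use a single essential-gene knockdown to confirm comparable induction in both backgrounds. If coverage falls badly short, move the booking.

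Use BG-11 with antibiotics at 30°C, identical CO2 and continuous light around 50 to 100 µmol photons per square metre per second, since glycogen mutants tolerate dark periods and high light poorly. Randomize vessels, inoculate from separate precultures and hold OD730 near 0.3 by turbidostat or dilution, always retaining over 1,000 cells per guide. Replenish inducer, especially aTc, which degrades in light. If your pilot shows leakiness, use three induced vessels and one uninduced per strain.

Collect duplicate pellets just before induction and at about four, eight and twelve doublings, calculated from dilution records. Those 32 samples on a 400-million-read run give roughly 1,000 reads per guide after losses. Amplify from about 1 µg of DNA with minimal cycles, using staggered primers and PhiX for base diversity.

Drop guides with under about 50 starting reads. Calculate fitness as the slope of log2 abundance against doublings, relative to non-targeting controls, omitting points after a guide bottoms out. For each gene and vessel, fit fitness against predicted repression, then compare areas under the curves between strains with limma. Area can miss very sensitive genes, where only the weakest guides separate the strains, so also compare fitted fitness at zero predicted repression (or the lowest covered), without forcing the curves through zero. Where fits are poor, compare mean guide fitness instead, overall and for the weakest few guides.

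Call genes different on either score at 5% FDR, adjusted across both sets of tests, when several guides agree and the gap exceeds those between same-strain vessels. Confirm your best ten or so with two individual guides each from where the curves separate most, ideally including a complemented mutant.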